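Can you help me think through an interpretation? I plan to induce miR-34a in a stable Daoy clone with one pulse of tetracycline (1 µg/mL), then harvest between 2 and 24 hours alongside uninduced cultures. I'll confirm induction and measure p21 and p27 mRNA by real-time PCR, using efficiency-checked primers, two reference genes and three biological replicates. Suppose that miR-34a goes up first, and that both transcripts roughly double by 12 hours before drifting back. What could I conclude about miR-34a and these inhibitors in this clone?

I first wonder about the tetracycline, since the induced cultures receive it and the controls don't. Tetracyclines can inhibit mitochondrial translation and provoke stress responses that include p21. To explain this result, though, a single 1 µg/mL pulse would have to double both transcripts within 12 hours. That is a routine induction dose, and mitochondrial effects generally need higher concentrations or days of exposure while existing respiratory proteins turn over. I think it an unlikely explanation. Treating repressor-only cells would check it cheaply, but I wouldn't hold up the interpretation for that.

Next I consider culture state, because these inhibitors respond to crowding and serum. Those effects could approach twofold, but uninduced cultures harvested at the same times and given the same medium changes share them, so they shouldn't create the difference.

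The order of events also makes biological sense. miR-34a represses growth-promoting targets such as CDK6, cyclin D1 and E2F3, and the inhibitors could rise downstream of such repression. Since microRNAs usually lower their direct targets, I would read an increase as indirect. The drift back could reflect fading induction or feedback, and the miR-34a time course will help to distinguish them.

I would conclude that inducing miR-34a in this clone is followed by, and most likely causes, a transient, roughly twofold rise in p21 and p27 mRNA. I wouldn't yet claim more protein or cell-cycle arrest, particularly as p27 is regulated largely after transcription. Nor would I assume the usual SIRT1–p53 route, because Daoy carries mutant p53.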